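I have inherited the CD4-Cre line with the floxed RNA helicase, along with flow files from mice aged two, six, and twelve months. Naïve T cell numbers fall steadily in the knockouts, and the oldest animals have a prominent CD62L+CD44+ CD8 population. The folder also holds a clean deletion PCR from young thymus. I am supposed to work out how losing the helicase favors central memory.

CD4-Cre leaves a few thymocytes undeleted, and although they start below 1%, they can fill a peripheral subset if mutants persist and divide poorly. Expansion in a lymphopenic mouse also makes them CD44-high. My supposed central memory cells could therefore still have the helicase, and DNA from young thymus cannot settle that.

My first job is a sort. I need naïve, CD62L−CD44+, and CD62L+CD44+ cells from young and old mice, including CD4 cells even though the CD8 plots look more striking. Each fraction gets genomic PCR for the floxed and deleted alleles.

Where I see both bands, I will run qPCR for the floxed exon, normalize to an unaffected locus and Cre-negative floxed cells, and calculate r = 2^(−ΔΔCt). With two floxed alleles, the fraction of cells retaining a copy lies between r and min(2r, 1). Those cells come off my mutant counts.

If the population retains the gene, I will report mutant loss with outgrowth of undeleted cells. If it is fully deleted, altered differentiation and homeostatic expansion of mutants both stay open.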